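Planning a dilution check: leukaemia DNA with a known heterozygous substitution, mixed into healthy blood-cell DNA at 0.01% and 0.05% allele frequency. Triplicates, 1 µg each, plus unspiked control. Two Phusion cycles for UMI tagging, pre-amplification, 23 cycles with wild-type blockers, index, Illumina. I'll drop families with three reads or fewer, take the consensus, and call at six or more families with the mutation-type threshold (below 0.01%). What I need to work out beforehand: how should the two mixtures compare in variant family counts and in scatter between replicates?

Each UMI family traces back to a strand tagged at the start. The blockers then enrich variant reads, but they do not create new tags, so variant family counts follow the number of mutant molecules that went in.

One microgram is roughly 300,000 haploid genomes. That gives about 30 mutant copies at 0.01% and 150 at 0.05%. These are already allele frequencies, so heterozygosity needs no further halving. Family counts will be those numbers scaled by recovery, with up to two families per copy if both strands are tagged.

Could polymerase or sequencing errors add enough families to blur the comparison? Sequencing errors and late PCR errors are mostly outvoted in families of four or more reads. Errors during tagging can survive, because the whole family inherits them. However, Phusion makes roughly one error per million bases copied, so two cycles on about 600,000 strands should give around one false family or fewer for this particular substitution. That is below the six-family cutoff and small beside the expected signal. The unspiked control will show the actual background at the site, and errors at this level will not change the comparison.

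The 0.05% mixture should therefore give about five times as many variant families as the 0.01% mixture. Scatter will be dominated by Poisson sampling. From input alone, the expectation is 30 ± 5.5 copies versus 150 ± 12, giving coefficients of variation of about 18% and 8%. Losses widen both: if one third of the copies each yielded a family, the counts would be roughly 10 ± 3 and 50 ± 7, with an occasional low replicate missing the cutoff.

The higher mixture should show about 2.2 times the absolute scatter, while the lower shows about 2.2 times the relative scatter. Triplicates will estimate that spread only loosely, but the fivefold separation should be clear.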